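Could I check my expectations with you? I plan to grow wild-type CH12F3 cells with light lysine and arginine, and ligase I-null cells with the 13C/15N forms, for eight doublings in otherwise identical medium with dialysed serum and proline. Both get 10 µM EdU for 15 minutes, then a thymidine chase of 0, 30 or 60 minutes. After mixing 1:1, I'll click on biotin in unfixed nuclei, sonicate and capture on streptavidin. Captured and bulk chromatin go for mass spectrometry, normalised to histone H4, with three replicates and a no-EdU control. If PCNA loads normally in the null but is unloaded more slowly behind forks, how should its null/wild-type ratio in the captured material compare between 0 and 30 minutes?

I start from what the ratio measures: heavy versus light PCNA peptides recovered with EdU-labelled DNA, corrected for the chromatin recovered from each line. At 0 minutes, much of that DNA is still near forks and carries PCNA in both lines. By 30 minutes, forks moving at roughly 1 to 2 kb per minute have travelled tens of kilobases, far beyond a sonicated fragment. Wild-type DNA should have shed most of its PCNA, while slowly unloaded clamps would remain in the null.

Could the isotopes themselves create a difference? Carbon-13 and nitrogen-15 amino acids have very little metabolic effect, eight doublings leave under 1% of the original protein, and proline suppresses arginine conversion. Any residual bias would show in bulk chromatin and would apply equally at both times, so it cancels in your comparison.

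I also wonder about H4, since delayed nucleosome assembly in the null could inflate normalised PCNA. That should matter most at 0 minutes and fade with maturation, making the rise somewhat smaller. To erase it, the H4 deficit would have to match the change in PCNA retention, which seems unlikely if unloading is appreciably slowed.

If unloading were actually normal, I would expect PCNA to fall in parallel in both lines, leaving a flat ratio. Stalled forks could mimic retention by staying beside the label, but that would need widespread stalling, and MCM and GINS subunits would linger too, which your data will show.

So I expect the null/wild-type PCNA ratio to be higher at 30 minutes than at 0. It should start near one or modestly above, since some unloading already occurs during the 15-minute pulse, and then rise even as captured PCNA declines in both lines. Its exact size will be less certain if wild-type PCNA approaches the no-EdU background, and it may fall back by 60 minutes as the null catches up.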